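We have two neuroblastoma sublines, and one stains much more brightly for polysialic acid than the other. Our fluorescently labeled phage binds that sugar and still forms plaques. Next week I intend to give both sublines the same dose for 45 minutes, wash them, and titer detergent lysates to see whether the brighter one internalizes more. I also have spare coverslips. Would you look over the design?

Your brighter subline will probably hold more phage on its exterior, so it could appear to win even if entry is equal. Ordinary washing will not settle that. An acid strip can alter the cells without removing everything, and even proteinase K leaves some phage viable.

Compete it off with the free sugar. Wash twice in medium, then return the cells to the 37 °C incubator in medium plus 1 mg/mL polysialic acid. Replace that solution at five and ten minutes, and at fifteen wash five times with PBS. Fix your coverslips at this point, and harvest and wash the remaining cells.

For each subline, titer a lysate alongside cells that went through the same steps but were never lysed. Subtract the intact-cell titer, then compare sublines. If that background is substantial, repeat with more exchanges before drawing conclusions.

This has been established only narrowly, so use the coverslips to confirm that both sublines lose surface fluorescence and retain bright vesicles. Keep their timing identical too, as uptake may carry on during competition.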